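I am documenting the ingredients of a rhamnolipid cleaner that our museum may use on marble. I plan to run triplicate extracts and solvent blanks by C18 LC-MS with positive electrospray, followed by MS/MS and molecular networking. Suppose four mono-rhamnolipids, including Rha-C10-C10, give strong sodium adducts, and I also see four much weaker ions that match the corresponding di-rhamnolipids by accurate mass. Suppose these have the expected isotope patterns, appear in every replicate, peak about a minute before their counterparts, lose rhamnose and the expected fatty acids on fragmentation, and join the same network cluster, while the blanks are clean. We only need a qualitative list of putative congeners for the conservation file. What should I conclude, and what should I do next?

Those observations would support both mono- and di-rhamnolipids in the cleaner. The mixture is also chemically unsurprising, since the usual bacterial producers make the di-rhamnolipids by adding a second rhamnose to the mono forms.

The main way related ions mislead in electrospray is that one is made from another in the source. A di-rhamnolipid can shed rhamnose and appear as a mono-rhamnolipid, and abundant compounds can form clusters that resemble larger molecules. Such products appear at the retention time of their parent, however. Yours are about a minute apart, with the di-rhamnolipids earlier, as an extra polar sugar should make them on C18. Carryover or laboratory contamination is unlikely with clean blanks and detection in every replicate, and a chance mass match is hard to sustain across four compounds with the right isotope patterns and fragments. The network cluster adds little independent support because it is built from those same spectra, but you do not need it to.

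Rhamnolipids are often measured in negative mode, where their carboxyl group ionises readily. In positive mode, the response depends on sodium binding, so the weak signals cannot be read directly as low concentrations, and trace congeners could go unseen. Sodium adducts can also fragment uninformatively, but yours give the sugar and fatty acid losses you need. Chain order, branching and stereochemistry remain unresolved, which the word putative adequately covers. Negative-mode runs or purchased standards would therefore be unlikely to change a qualitative record.

I would conclude, with good confidence, that you have detected four putative mono-rhamnolipids and four putative di-rhamnolipids. Run the analysis as planned and, if the results are as you describe, enter all eight in the conservation file with their retention times, adducts, mass errors and supporting fragments. No further analytical work is needed for that purpose.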